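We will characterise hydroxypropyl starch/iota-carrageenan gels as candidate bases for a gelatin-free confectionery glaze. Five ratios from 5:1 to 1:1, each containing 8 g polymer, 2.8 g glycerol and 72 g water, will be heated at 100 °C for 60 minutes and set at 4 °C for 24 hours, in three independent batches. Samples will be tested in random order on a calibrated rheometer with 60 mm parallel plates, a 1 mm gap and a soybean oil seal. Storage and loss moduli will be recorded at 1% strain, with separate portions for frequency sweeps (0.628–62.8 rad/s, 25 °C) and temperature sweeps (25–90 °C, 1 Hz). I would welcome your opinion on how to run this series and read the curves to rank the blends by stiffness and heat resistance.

Your blends contain about 9.7% polymer, with carrageenan rising from roughly 1.6% to 4.8%, so all should form gels. One question is whether 1% strain damages them. It moves the plate rim only 10 µm, and these fairly elastic gels typically remain linear to several percent or more. Their limit would have to be severalfold lower to distort the ranking, which is unlikely. An amplitude sweep on the two extreme blends will confirm the margin.

Loading deforms the gel far more. The gap holds about 2.8 mL, and squeezing a 5 mm lump into it imposes 80% compression. Cast sheets just over 1 mm thick, close the gap slowly, and wait for the normal force and moduli to settle at 25 °C.

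Water loss matters mainly during cooking. Losing 10 g would raise the concentration by about 14% and stiffness by perhaps 30%, enough to blur neighbouring blends, so cover the vessels and restore their weight. On the rheometer, a ramp of 2 °C per minute takes about 33 minutes, over which the oil seal should keep drying small. Heat crosses the gap in roughly ten seconds, so the sample will keep pace.

The series should work as planned at 1% strain. Rank stiffness by G′ at 1 Hz and 25 °C, checking that it exceeds G″ and varies only weakly with frequency. Rank heat resistance by the onset of the steep fall in G′ and by the G′/G″ crossover, using the same ramp throughout. If there is no crossover, report that and compare the fraction of G′ retained at a fixed temperature, ignoring readings near the torque limit. Expect both stiffness and softening temperature to rise broadly towards 1:1, since more carrageenan supplies both more network and more counterions.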